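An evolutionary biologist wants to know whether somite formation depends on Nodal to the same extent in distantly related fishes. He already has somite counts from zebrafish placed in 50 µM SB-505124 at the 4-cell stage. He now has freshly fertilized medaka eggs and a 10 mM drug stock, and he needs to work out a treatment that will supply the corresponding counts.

Copying the zebrafish schedule seems the fairest comparison, but medaka exposed before the blastula stage break apart, leaving no somites to count.

Consider what produces a usable observation:

Affected embryos available = number treated × fraction remaining intact × fraction of intact embryos affected.

The first fraction requires a start no earlier than the blastula. The second requires a start before gastrulation, by which time Nodal has acted. Together, these bounds select stages 10–11, roughly 6–8 hours after fertilization at 28 °C. Confirm the stage by eye.

With timing fixed, concentration can be chosen. Continuous exposure to 7.5 µM suffices through the chorion. For 2 mL, the stock required is 2,000 µL × 7.5 ÷ 10,000 = 1.5 µL.

Estimate both fractions alongside solvent controls, counting somites from late segmentation. Somite loss should be accompanied by severe central nervous system defects and often cyclopia.

The early bound is an unexplained observation with limited support. To check it in your strain, vary starting stage and dose together.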